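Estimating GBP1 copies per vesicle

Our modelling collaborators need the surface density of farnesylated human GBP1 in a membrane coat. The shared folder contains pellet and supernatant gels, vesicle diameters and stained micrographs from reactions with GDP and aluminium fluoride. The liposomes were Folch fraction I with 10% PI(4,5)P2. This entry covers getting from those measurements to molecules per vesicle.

The Folch base is the warning sign. Even with extra PI(4,5)P2 or phosphatidylserine, it leaves GBP1 mostly in unattached discs and stacks.

1. Set aside the pellet values, because sedimenting polymers inflate the count.
2. Rebuild the vesicles from brain polar lipid extract or Folch with 25% cholesterol, which permit binding.
3. Compare old and new mixtures by protein-to-lipid FRET and microscopy, since reports conflict and our batches may behave differently.
4. Divide bound molecules by vesicle number only when both readouts show coats and free polymers are scarce, so that the count reflects membrane protein.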